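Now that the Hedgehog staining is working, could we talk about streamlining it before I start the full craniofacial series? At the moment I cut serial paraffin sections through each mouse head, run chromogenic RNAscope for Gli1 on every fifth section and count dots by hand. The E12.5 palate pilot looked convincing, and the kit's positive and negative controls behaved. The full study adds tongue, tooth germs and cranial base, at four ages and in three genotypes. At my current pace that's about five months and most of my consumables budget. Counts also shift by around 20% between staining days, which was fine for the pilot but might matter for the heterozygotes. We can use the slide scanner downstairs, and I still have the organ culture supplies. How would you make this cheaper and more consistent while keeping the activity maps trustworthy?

I'd keep RNAscope, but stain fewer, anatomically matched sections and automate the counting.

- Section and bank each head, then use landmarks to choose about three levels per structure. Subsample your pilot first to check that this preserves the pattern, and keep denser sampling through tooth germs.
- Mount all three genotypes of one age within the same reagent barrier. This saves reagent and makes daily variation affect them equally.
- Include a section from one reference block in every run, and standardise fixation, pretreatment and development. Check Ppib and dapB at each age, especially in cartilage.
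- Scan at 40x and count in QuPath with fixed settings and blinded regions. Validate against your hand counts, using stained area where dots merge.
- Treat embryos as replicates and include staining run in the analysis. Start with three per group for maps, and use their variance to size the heterozygote comparison.

Run the most informative age first to confirm the cost. If it's still too high, conventional DIG in situs can provide the broad maps, with RNAscope reserved for comparisons. For subtle heterozygote differences, add Gli1 and Ptch1 qPCR on dissected tissue. I'd skip routine organ culture, since it adds work and can alter the signalling you're mapping.

Gli1 is usually dependable, but a target's sensitivity can vary between tissues. If it's unexpectedly weak beside a Shh or Ihh source, stain an adjacent section for Ptch1 before calling the region inactive. Should they disagree, briefly culture that tissue with and without a Smoothened inhibitor, and use the target that falls.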